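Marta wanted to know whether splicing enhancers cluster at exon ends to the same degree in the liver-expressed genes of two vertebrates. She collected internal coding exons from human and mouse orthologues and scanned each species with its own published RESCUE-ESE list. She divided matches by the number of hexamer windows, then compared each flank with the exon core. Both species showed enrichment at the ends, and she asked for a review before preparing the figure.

Marta's analysis can go ahead as it stands. Using a separate list for each species causes trouble when one list has unusual base composition and favours amino acids that are avoided near that species' exon boundaries. The largely C-rich, A-poor zebrafish list has this problem, and it can make similar exons appear differently organised.

Her species, however, are human and mouse. Both of those lists have the A-rich character of many verified enhancers, and both favour the amino acids preferred near boundaries. Neither runs against the underlying sequence trends, so she has no reason to replace them or delay the figure for a fresh validation.

Her calculation is also appropriate. Dividing by windows accounts for region length, and comparing flanks with cores measures the clustering she asked about. She should plot the 5′ and 3′ ends separately, add confidence intervals by resampling genes, and name the lists in the legend. The axis should refer to predicted enhancers, since a match alone does not establish function.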